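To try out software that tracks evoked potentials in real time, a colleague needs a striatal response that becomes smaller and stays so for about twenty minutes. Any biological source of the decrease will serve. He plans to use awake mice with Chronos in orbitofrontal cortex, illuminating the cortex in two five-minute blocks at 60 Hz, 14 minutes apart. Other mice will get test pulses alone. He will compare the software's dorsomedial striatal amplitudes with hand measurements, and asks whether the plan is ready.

Trouble arises in this preparation when someone borrows 5 Hz or theta-burst stimulation from slices and assumes that it has worked. A single session of 15 minutes at 5 Hz, or of 400 pulses in 50 Hz bursts, leaves responses near those of controls. His plan already uses two 60 Hz blocks, which strongly depress this very response over the period he needs. He can run it in the usual way.

1. He should adjust the light within 8–30 mW until 15 ms pulses, given at 0.2 Hz, evoke consistent striatal potentials.
2. He should gather 30 minutes of baseline, saving the raw traces for hand scoring.
3. He should deliver both blocks at the planned spacing. Although the second does not make the response any smaller, he needs twenty minutes, and one block's effect is not established beyond 14.
4. He should return to the original test pulses for 30 minutes, and record the control mice over an equal span.
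5. He should average the hand-scored electrodes within each animal and compare changes from baseline between the groups. He can then see how closely the software follows those measurements.

Results with optogenetic induction are not uniform from lab to lab, so he should look at that control comparison to confirm the decrease on his setup. It is already part of his design and requires no separate pilot.

The smaller response might originate at synapses, in cortical excitability or in the opsin. A claim about synaptic plasticity would call for recordings of evoked cortical spiking, but his software only has to follow an amplitude, so those recordings would add nothing he needs. Nor does he need the effect to survive until another day.

The plan is ready, and he should run it unchanged.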